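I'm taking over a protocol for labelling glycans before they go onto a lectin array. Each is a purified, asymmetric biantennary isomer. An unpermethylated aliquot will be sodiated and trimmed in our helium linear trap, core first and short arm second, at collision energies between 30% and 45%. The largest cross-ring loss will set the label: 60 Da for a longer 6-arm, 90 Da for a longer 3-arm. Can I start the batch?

The loose energy setting is the obvious complaint, but the ratios change little anywhere from 25% to 100%.

I'm less comfortable applying a winner-takes-all rule to an intermediate that we make ourselves. Competing fragmentations can shift in balance with the way their precursor was formed, and a rule with no margin converts a small shift into the opposite answer.

In every longer-6-arm sample, this protocol removes the 3-arm last. That is known, though unexplained, to give losses of 60, 90 and 120 Da near 4:6:1 instead of 5:3.5:1. Both kinds of isomer would be labelled as 3-arm, and we'd misread the lectins' preferences.

The rule has to change first. I'll accept about 4:6:1 as 1→6 on this route, and demand a 90 Da loss at least five times each of the others for 1→3. Since the route effect may not be the same for every glycan, I'll rerun each intact glycan with the cleavages reversed before labelling it. Those with a longer 6-arm should then read about 5:3.5:1.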